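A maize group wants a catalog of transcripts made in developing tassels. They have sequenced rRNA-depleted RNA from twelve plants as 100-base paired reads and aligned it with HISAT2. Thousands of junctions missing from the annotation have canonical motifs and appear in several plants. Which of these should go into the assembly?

Start with an unspliced read from repeat A. One polymorphism makes its tail match nearby copy B better, so HISAT2 or STAR splits it, inventing an intron. The genome supplies the motif and the error repeats, so motif, overhang and recurrence filters can all pass it. Depletion retains more repeat RNA, multiplying opportunities.

It follows that such junctions have similar, usually multicopy ends. Before assembly, run EASTR, which aligns 100-base windows around both splice sites and counts genomic copies of matching segments. Remove alignments supporting flagged junctions, treating survivors as still unproven.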